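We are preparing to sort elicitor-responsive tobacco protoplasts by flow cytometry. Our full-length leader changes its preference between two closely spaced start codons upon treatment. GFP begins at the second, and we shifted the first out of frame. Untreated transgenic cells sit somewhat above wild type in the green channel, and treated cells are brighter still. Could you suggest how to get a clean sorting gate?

Such baseline fluorescence can arise when ribosomes scan past the first start, which frameshifting cannot prevent. Before gating, rebuild with two additions, as either alone may leave background. Put an adenine-rich Kozak context with a purine at −3 before the first start, and add about 15 spacer nucleotides between the starts, keeping them out of frame. Induction can tolerate both the stronger context and losing native downstream sequence. Only one leader supports this, so recheck mock and elicited cells against wild type, remembering that protoplast preparation can itself trigger defenses.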